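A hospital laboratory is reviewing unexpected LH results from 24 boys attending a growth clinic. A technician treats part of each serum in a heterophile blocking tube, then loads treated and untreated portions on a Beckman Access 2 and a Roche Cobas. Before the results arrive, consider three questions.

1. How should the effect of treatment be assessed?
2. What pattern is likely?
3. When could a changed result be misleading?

1. Calculate every boy's treated/untreated ratio on each analyzer, plot the ratios logarithmically, and count the doublings. A median alone conceals extreme individual changes.

2. Although blocking is meant to remove false signal, it can create some on Beckman. Expect mostly small changes, a sizable minority climbing about 2- to 40-fold, and steady Roche values. The frequency is uncertain, so check several interference-free sera locally.

3. An increase seen only on Beckman probably comes from the tube. It must never be issued as corrected LH, and it does not exclude interference in the original serum.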